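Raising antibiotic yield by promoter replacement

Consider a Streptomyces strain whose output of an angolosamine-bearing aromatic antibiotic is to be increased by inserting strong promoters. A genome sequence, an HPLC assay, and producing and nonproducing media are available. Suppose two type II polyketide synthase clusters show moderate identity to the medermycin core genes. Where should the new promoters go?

Moderate identity only nominates candidates. As with griseusin in Streptomyces, the producer may rank lower on every core gene, even when its competitor alone retrieves a related compound's cluster among its leading hits. As a first hypothesis, assign the entire antibiotic to the candidate holding both angolosamine genes and a minimal synthase (ketosynthase, chain length factor and acyl carrier protein). Because laboratories report differing outcomes, check this by measuring each ketosynthase transcript in matched cultures with and without production. Replace promoters in the cluster whose expression alone follows the antibiotic.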